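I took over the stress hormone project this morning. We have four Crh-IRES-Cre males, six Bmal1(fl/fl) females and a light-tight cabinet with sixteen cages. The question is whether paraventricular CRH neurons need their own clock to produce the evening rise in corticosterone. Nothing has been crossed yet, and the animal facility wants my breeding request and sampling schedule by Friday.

My main decision is Cre dosage. One copy can leave BMAL1 in these neurons and corticosterone rhythms intact, so I could wrongly dismiss their clock. I will make Crh(Cre/Cre); Bmal1(fl/fl) knockouts.

That takes three generations. I will cross the two lines, backcross the double heterozygotes to Bmal1(fl/fl), and intercross the resulting Crh(Cre/+); Bmal1(fl/fl) mice. A quarter of those pups will be knockouts. My PCR must detect both wild-type and knock-in Crh alleles to count copies. I will also raise Crh(Cre/Cre); Bmal1(+/+) controls for insertion side effects, and abandon homozygosity if they are abnormal.

The evidence is thin and other labs' results are mixed, so before expanding I will co-stain CRH and BMAL1 at both dosages, giving intraventricular colchicine 24 hours before perfusion.

After a week of habituation and a day of darkness, I will collect feces every four hours for three more dark days. For each mouse and day, I will divide mean corticosterone at circadian times 10–18 by that at 22–6, and then assess peak clustering with a Rayleigh test.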